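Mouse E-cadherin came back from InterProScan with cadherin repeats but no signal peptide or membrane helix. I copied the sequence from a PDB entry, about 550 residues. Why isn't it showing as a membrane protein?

You almost certainly have just the ectodomain. PDB entries give the sequence of the construct studied, and about 550 residues matches the five extracellular cadherin repeats of E-cadherin. The signal peptide and propeptide are removed during maturation, and the membrane helix and cytoplasmic tail were left out to make soluble protein, so InterProScan's result is right for that sequence.

Rerun it with the full 884-residue mouse precursor, UniProt P09803, with signal peptide and transmembrane predictions enabled. You should see an N-terminal signal peptide, the prodomain, the cadherin repeats, a single helix at roughly residues 710 to 733, and the cytoplasmic domain that binds catenins.

If you map positions between the two, structures usually number from the first residue of the mature protein, so add 156 to get the precursor position. A quick alignment will confirm the offset and reveal any tag or engineered mutations in the PDB sequence.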